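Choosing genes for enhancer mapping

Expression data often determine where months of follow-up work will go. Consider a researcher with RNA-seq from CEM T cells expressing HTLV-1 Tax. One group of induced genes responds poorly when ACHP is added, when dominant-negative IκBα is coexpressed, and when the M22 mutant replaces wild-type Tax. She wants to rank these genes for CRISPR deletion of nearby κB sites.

Ranking by agreement among the treatments may select irrelevant sites, because all three can shorten Tax's lifetime and thereby weaken its other activities. This effect is not seen consistently across laboratories, so first measure Tax protein in the sequenced cultures.

Where it is reduced, build each gene's response curve from an uninhibited wild-type titration at constant total DNA. Retained induction is (observed fold change − 1)/(fold change expected at that Tax protein level − 1). Prioritize genes scoring far below one. Scores around one could reflect Tax depletion alone, and genes with almost no expected induction remain unclassified.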